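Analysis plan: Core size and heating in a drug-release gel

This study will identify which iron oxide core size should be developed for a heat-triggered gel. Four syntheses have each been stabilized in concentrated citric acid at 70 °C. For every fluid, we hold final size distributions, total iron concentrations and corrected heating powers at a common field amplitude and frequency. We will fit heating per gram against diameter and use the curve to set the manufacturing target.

The fit will use power per gram of magnetic oxide. Citric etching can leave roughly half the assayed iron in forms that barely heat, and unequal losses could shift the apparent best diameter.

For each final fluid, we will measure a frozen aliquot's magnetization curve, subtract the diamagnetic background and extrapolate the high-field line to its zero-field intercept, m₀. Concentration will be c = m₀/(σ × aliquot volume), using a size-appropriate specific magnetization σ and propagating its uncertainty. Power will be divided by c × heated volume. Total iron will serve as a cross-check.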